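Cold does not preserve all biological activities equally, and those it spares can conceal those it harms. Consider crude yeast membranes frozen with glycerol. Their proton pump loses activity in storage, but other enzymes respond to the inhibitor used to identify it. The assay can thus seem to be working when little pump activity remains.

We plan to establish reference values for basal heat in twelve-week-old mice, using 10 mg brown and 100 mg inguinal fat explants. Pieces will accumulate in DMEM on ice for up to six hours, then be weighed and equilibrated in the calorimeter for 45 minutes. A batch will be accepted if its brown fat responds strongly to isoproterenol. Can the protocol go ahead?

It needs revising, because it stores samples cold and then uses one activity to certify another.

| Role | Yeast | Fat |
|---|---|---|
| Intended protection | Freezer | Ice |
| Wanted measurement | Pump activity | Basal heat |
| False reassurance | Inhibitor response | Agonist response |

The match is one of pattern, since the mechanism in fat is unknown. Both depots produce less heat after chilling, so the reference values would be too low. Switching to the mitochondrial buffer BIOPS is no cure: brown fat iced in it gives about half its basal heat after rewarming, yet reaches normal stimulated output and would pass inspection.

Make two changes. Hold the pieces from the moment of cutting in high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin at 37 °C, where both depots last six hours without detectable decline. Then, because modest losses have not been excluded, replace the acceptance test with a comparison of basal heat per gram between held and fresh pieces of each depot.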